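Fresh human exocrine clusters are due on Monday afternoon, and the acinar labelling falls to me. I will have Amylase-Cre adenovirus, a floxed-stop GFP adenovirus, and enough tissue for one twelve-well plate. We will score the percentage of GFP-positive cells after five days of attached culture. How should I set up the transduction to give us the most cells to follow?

Habit would send the clusters to the incubator with their viruses, but that would leave me fewer green cells. With warm plating afterwards, a night at 4°C labels more than a night at 37°C. Cold might delay Amylase promoter silencing or improve virus delivery. That is unsettled, and my steps are the same either way.

On Monday, both viruses go on at a multiplicity of infection of 100 each, overnight at 4°C, alongside a reporter-only sample to catch leak. On Tuesday I'll wash, seed straight into the plate, and start the five days at 37°C.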